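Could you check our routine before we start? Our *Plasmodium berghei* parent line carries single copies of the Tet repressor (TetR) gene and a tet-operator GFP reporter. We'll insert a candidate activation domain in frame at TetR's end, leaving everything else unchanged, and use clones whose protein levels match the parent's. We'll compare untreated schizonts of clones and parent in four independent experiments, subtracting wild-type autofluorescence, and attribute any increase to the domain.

Crediting one part of a composite is risky when the reference lacks the other parts too, because their effects get included. That happens when these fusions are judged by adding anhydrotetracycline. The drug releases the entire protein, and since TetR itself can drive the reporter in *P. berghei*, an idle domain can appear active.

That error needs a reference with no TetR on the operators. Your parent has it there, at the same level and with the same reporter, so its contribution appears on both sides of the comparison.

Go ahead as written. Divide each clone's corrected mean by the parent's, or take the difference if the parent's is near zero. A significant excess across your experiments is the domain's activity.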